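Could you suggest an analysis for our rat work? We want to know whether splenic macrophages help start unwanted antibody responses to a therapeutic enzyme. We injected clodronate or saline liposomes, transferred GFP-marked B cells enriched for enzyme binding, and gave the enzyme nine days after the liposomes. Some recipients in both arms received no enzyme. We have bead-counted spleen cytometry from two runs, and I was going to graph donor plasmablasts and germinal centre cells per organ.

Graph total lymphocytes and B cells first, with a gate that retains plasmablasts. Clodronate can leave the entire B cell compartment much smaller even after such a delay, making general loss resemble a blocked response to your enzyme. The evidence comes from mice and varies among laboratories, so check it in your rats.

If the compartment contracted, report that separately and compare 100 × donor subset events ÷ total B cell events for each rat. Substitute host B cells if donors are plentiful.

Validate this in the animals given no enzyme. Matching donor frequencies between arms support the percentage. Matching donor counts despite host loss mean you should keep counts. If both differ, divide responding counts by that arm's mean donor count without enzyme.

Analyse the logged values with run as a block, showing every rat. Also calculate each subset's share of all GFP-positive B cells, since a selective macrophage requirement should lower both that share and the normalized value. Your per-organ graph remains useful for describing total output.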